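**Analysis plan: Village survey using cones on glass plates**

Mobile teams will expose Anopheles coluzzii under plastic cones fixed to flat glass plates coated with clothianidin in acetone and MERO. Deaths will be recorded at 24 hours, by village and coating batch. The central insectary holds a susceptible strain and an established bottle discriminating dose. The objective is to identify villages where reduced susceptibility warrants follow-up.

Mortality from MERO-dependent insecticides can be far lower on flat surfaces, including glass, than in equally dosed bottles. Matching by area could therefore flag susceptible populations.

Because adjuvant level strongly affects clothianidin potency, we will fix it first, starting at 2000 ppm subject to MERO-only controls. The remaining gap, plausibly tenfold or more, is poorly established. We will fit susceptible-strain mortality against log dose across approximately 0.006–500 mg/m² and provisionally screen at twice the LC99.9. Runs with reference survivors will be investigated, and flagged villages will receive standard bottle tests.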